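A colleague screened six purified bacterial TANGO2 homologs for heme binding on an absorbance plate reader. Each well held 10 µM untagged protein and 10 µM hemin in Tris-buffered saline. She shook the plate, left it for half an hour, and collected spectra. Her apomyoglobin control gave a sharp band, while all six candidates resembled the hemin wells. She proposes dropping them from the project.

The screen ended too early to exclude them. Apomyoglobin captures ferric hemin rapidly, whereas a TANGO2 homolog may take upward of four hours to develop its 412 nm Soret band. Reductant can hasten and enlarge that band, although evidence across the family is thin. She should repeat the plate with paired wells containing zero or 5 mM fresh DTT, sealed and dark between hourly reads for six hours. Because DTT can alter heme, both conditions need their own blanked hemin-only and protein-only wells, subtracted at every read. Rejections and titrations should await those curves.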